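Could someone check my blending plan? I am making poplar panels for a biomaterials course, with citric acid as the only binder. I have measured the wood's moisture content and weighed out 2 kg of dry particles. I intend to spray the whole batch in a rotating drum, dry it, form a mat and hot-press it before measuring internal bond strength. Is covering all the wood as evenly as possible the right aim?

Yes, go ahead and blend the whole batch evenly.

Thorough coverage does become a problem when poplar veneers are laminated with citric acid alone. There, two continuous sheets meet at each joint, and coating both equally can cause severe delamination. The remedy is to put about 134 g/m² of 50% solution on one face and press it against untreated wood.

Your wood is in particles, however. They meet at countless small, randomly arranged contacts, so you have no pairs of continuous faces to assign as coated and bare. The veneer rule should not be assumed for such a mat, and holding back untreated particles to imitate it could leave areas short of binder.

Take your acid loading from a particleboard procedure, as a fraction of oven-dry wood mass. Multiply that fraction by the dry mass, then divide by the solution's acid mass fraction to find how much to spray. Add it gradually while the drum turns, then dry and press according to the same procedure. Test internal bond strength on several specimens as you intended.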